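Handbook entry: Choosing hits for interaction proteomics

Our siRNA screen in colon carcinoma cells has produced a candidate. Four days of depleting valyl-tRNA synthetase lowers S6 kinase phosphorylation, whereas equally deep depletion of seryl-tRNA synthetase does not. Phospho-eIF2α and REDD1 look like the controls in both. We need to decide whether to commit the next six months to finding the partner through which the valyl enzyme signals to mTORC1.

Before committing, establish whether the hit simply reflects reduced protein synthesis. After days of synthetase depletion, cells can lose roughly two thirds of their synthesis with both markers unchanged. Phospho-eIF2α reports only one route to inhibition, and REDD1 abundance depends on degradation as well as production. The evidence for this failure is narrow, so measure the deficit in your own cells.

1. Label both knockdowns on day four. Give [³⁵S]methionine/cysteine for two hours in medium replete with nutrients and serum, then count acid-precipitable label. This step matters most, because equally deep knockdowns can have very different effects on translation.

2. Include non-targeting siRNA, plus wells given 100 µM cycloheximide 30 minutes before labeling. These define full synthesis and background.

3. Normalize to cell number or protein, so that sparse wells do not appear inhibited. Calculate (knockdown − background)/(non-targeting − background).

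4. Compare the two enzymes. If the seryl knockdown spares translation, its normal signaling is no evidence that the valyl enzyme has a special role.

5. Deplete mTOR and label those cells too. Because mTORC1 controls translation, some of the decline could follow from the signaling change.

6. If synthesis has fallen, titrate cycloheximide to bracket the deficit for all four days, renewing drug and medium daily. A short exposure cannot model prolonged depletion. Repeat with lactimidomycin to guard against effects peculiar to one drug.

7. Report phosphorylated S6 kinase, total S6 kinase and their ratio, since prolonged inhibition can lower the total.

If the inhibitors reproduce the hit, hold the proteomics, because reduced translation could explain it. If they do not, or if synthesis is intact, the search is better justified. Selective loss of a regulator remains possible, however, so the project should not assume that a binding partner exists.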